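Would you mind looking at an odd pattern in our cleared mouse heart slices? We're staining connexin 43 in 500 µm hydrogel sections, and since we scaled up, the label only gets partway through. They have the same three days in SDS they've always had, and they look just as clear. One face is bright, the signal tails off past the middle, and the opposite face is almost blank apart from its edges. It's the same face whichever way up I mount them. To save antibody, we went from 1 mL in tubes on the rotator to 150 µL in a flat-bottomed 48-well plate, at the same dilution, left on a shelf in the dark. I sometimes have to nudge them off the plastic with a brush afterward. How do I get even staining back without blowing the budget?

Your slices are most likely lying against the bottom of the well, so antibody only enters from above. A blank face with stained edges fits that, as does having to brush them off. Since the pattern follows the tissue when you flip it, the optics aren't to blame.

Keep the small volume, but get liquid moving on both sides. I'd use 150 to 200 µL in a round-bottomed 2 mL tube, upright on an orbital shaker, and check that the slice stays submerged and moves freely. If you prefer plates, put nylon mesh under each slice, shake at about 80 to 100 rpm and flip the slices daily. Seal the plate and keep it in a humid box. Do this for the secondary and washes too.

The other possible contributor is antibody depletion. The same dilution in 150 µL supplies nearly seven times less antibody, and connexin 43 is abundant in heart. That wouldn't explain one blank face, but it could leave a dim center once both faces are exposed. If so, replace the antibody solution halfway through, or trim the slices so there's less antigen to soak it up.

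To tell these apart in one run, stain neighboring slices in 150 µL with agitation, in 150 µL with agitation and a midway refresh, and in your old 1 mL conditions. Keep the incubation times the same, then cut across each slice and image the cut face. If the first matches your old method, you're done. If only the refreshed one does, you need the extra antibody, which still costs just 30% of what you used before. If both fall short, try 300 to 500 µL in a small, well-filled tube on the rotator.

You can probably rescue the existing slices by repeating the primary and secondary with both faces exposed. Use those for looking at distribution, but leave them out of intensity comparisons.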